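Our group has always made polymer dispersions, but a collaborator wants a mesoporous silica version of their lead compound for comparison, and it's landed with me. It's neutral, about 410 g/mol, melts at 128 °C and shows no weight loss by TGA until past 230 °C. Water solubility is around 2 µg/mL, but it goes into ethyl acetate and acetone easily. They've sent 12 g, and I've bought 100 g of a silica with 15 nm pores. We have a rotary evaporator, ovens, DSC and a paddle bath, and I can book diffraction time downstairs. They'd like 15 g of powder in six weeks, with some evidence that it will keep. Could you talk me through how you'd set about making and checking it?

I'd aim for 20% drug by incipient wetness, adding only as much solution as the pores hold so that little crystallises outside. Try 1 g batches at 15, 20 and 25% first, and start storage by week two.

For the main batch, dry 14 g of silica at 120 °C overnight and dissolve 3.5 g of drug in about 25 mL of ethyl acetate. Add it dropwise with mixing, in portions below 80% of the pore volume, drying between them. Finish overnight at 40 °C, preferably under vacuum.

You could instead rotavap an ethyl acetate slurry. Boil it off vented at atmospheric pressure (77 °C), applying vacuum only once no liquid is visible. Stripping at 40 °C can leave crystals and slow release, probably because the drug comes out of solution before it's adsorbed. Your compound may differ, so compare small hot and cool batches.

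Melt loading is a good alternative if crystals or solvent persist. Heat the blend at 140 °C for 30 to 60 minutes, remixing once. Check purity by HPLC after either hot route, because TGA misses degradation without weight loss.

Look for no drug reflections and no melt by DSC, including broad ones below 128 °C from crystals inside pores. A physical mixture with 2% crystalline drug checks your sensitivity. Get assay and residual solvent too. Compare release with crystalline drug and the polymer dispersion under non-sink conditions at 37 °C and 75 rpm for two hours, filtering and diluting samples immediately. If it peaks and crashes, blend in some HPMCAS or HPMC.

Store samples open and sealed at 40 °C and 75% humidity (over saturated salt), retesting at two and four weeks. Ship the powder with desiccant.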